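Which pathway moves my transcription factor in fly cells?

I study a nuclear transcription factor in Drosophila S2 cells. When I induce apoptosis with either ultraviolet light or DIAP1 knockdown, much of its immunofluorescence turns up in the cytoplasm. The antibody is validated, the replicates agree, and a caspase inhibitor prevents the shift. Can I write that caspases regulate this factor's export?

People usually credit whatever pathway the treatments share, but dying nuclei can also lose proteins indiscriminately. That would replicate well, and your inhibitor could block it too.

Stain a similarly sized, soluble nuclear protein, preferably a paralog unlikely to share the regulation, at matching times before rupture. Avoid histones and lamins, which can stay inside leaky nuclei. Do this for both ultraviolet light and knockdown, since one might act selectively and the other nonspecifically. Compare each protein's cytoplasmic share of signal with untreated replicates. Pursue factor-specific regulation only where your factor leaves and its relative stays.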